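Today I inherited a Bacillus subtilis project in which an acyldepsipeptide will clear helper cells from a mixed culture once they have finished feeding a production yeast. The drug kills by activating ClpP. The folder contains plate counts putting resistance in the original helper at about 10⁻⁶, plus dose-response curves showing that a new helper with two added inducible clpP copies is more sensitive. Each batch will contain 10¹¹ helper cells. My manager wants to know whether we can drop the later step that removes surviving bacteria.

Most people would start by cubing 10⁻⁶, predicting 10⁻⁷ resistant cells per batch, and dropping the step. I need to budget for 10¹¹ × 10⁻⁶, or about 100,000. ClpP works as an oligomer, and a routine missense defect in one copy can produce subunits that sequester the healthy ones. The resistance frequency may not have fallen at all. Greater sensitivity only tells me that the inserts function.

Gene count also misleads me about dosage. The drug induces native clpP, potentially far beyond both inserts, so native mutants could withstand even a much higher dose.

This has little testing behind it across strain designs, so I'll check ours. I'll plate 10⁷ to 10⁸ cells from independent cultures of both helpers at the process concentration. I'll measure ClpP with and without inducer, both before and during exposure, then determine survivors' resistance levels and sequence each copy with its promoter.

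Multiplying the measured frequency by 10¹¹ will give the resistant load entering treatment. Until I have that number, my recommendation is to keep the removal step.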